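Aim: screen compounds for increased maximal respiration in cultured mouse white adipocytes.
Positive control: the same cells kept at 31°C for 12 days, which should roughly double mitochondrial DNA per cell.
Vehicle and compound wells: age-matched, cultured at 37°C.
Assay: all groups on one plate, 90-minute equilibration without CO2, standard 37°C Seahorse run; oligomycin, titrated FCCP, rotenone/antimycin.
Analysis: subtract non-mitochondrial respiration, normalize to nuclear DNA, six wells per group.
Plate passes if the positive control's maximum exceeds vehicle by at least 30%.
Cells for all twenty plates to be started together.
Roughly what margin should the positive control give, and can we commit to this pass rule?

The extra mitochondrial DNA has several steps to pass before it becomes oxygen consumption. It must be transcribed and translated, its products must assemble with nuclear-encoded subunits, and the resulting complexes must receive enough fuel under FCCP. Copy number can rise without a matching rise at any of those steps. Cells adapted to 31°C might have more respiratory capacity, but they might also carry more genomes per unit of capacity, or be limited by substrate delivery in the assay medium. Doubling the DNA therefore does not imply doubling the maximum, or even raising it by 30%.

The cells then spend 90 minutes equilibrating and are measured at 37°C. A shared assay temperature removes the direct slowing of enzymes by cold, and that interval is too short for much of the added mitochondrial material to be degraded. Changes in fuel mobilization and enzyme regulation can reverse within it, however, so any part of the adaptation that depends on them may fade. Titrated FCCP guards against inadequate uncoupling, subtraction removes non-mitochondrial oxygen use, and nuclear DNA corrects for cell number without dividing away the mitochondrial increase. None of these establishes how large the response will be.

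There is also a practical gap, since one plate cannot sit at two temperatures for 12 days. The cells must be cultured separately and brought together, and replating buoyant, fragile adipocytes could preferentially lose the most mature ones. Any recovery at 37°C would give the adaptation longer to reverse. With six wells per group, even a true margin near 30% would fail many sound plates, and starting all twenty together would expose the whole screen to that risk. A pilot costs one culture cycle, which is small beside that loss.

No dependable margin follows from these facts, so do not commit to the rule yet. First run one pilot plate using the exact intended transfer and rewarming schedule. If the control clears 30% comfortably relative to its uncertainty, keep the rule and start the twenty plates. Otherwise, replace it with a control demonstrated to raise maximal respiration before starting them.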